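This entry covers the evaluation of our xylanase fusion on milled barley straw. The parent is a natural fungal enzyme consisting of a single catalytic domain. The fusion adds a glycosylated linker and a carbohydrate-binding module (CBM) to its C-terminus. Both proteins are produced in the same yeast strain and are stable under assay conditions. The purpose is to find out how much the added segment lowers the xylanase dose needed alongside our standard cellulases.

Compare the fusion directly with its parent.

1. Use the parent as the only reference, because it carries no linker. An extra control matters when CBM deletion leaves a glycosylated linker that may impair the reference. Evidence for that penalty is mixed, so test for it in constructs of that kind.
2. Titrate both proteins by moles into fixed cellulases, since their masses differ.
3. Report parent dose divided by fusion dose at equal glucose release and time. This gives the net benefit of the whole added segment.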